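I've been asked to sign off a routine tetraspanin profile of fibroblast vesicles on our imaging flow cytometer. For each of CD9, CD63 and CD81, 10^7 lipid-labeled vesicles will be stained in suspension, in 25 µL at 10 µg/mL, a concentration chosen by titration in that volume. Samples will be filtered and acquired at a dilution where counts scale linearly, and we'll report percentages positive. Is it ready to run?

Coincident particles are what everyone asks about, and acquiring in the linear range answers that. I'm less comfortable that the whole optimization rests on a single reaction size. Finding the best reagent dose under one set of conditions doesn't establish that all the targets are labeled there. The curve can flatten while many remain unmarked, and the detector has no way to flag them.

Our 25 µL and 10^7 vesicles are just the conditions in which melanoma vesicles show about a quarter of the CD63 positivity they show in 100 µL. Doubling antibody concentration does little for them, so a titration could look finished. Their CD9 and CD81 scores don't depend on volume. I can't assume that fibroblast vesicles, our clones or this instrument will show the same thing, particularly as the cause is unknown. But if they do, our profile will be distorted, with CD63 too low beside two believable numbers.

I won't sign until each marker has been tested for volume and input. On one preparation I'll compare 25 with 100 µL, using 2.5 × 10^6 and 10^7 vesicles and 2.5–20 µg/mL antibody, each dose with its own isotype. I'll compare percentages, since brightness may not reveal a difference. Any marker that gains nothing from more volume, fewer vesicles or more antibody can stay as written. Any that gains will move to the cheapest condition where those gains stop.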